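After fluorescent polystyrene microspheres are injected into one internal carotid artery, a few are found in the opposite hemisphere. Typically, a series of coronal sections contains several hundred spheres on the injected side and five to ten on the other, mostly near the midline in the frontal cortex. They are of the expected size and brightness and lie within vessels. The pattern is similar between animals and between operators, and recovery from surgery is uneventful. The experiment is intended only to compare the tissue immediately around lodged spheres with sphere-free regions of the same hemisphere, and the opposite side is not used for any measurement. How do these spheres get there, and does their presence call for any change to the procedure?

They almost certainly cross through the anterior part of the circle of Willis, and there is no need to change the procedure. In rats and mice, the two anterior cerebral arteries usually join into a single azygos trunk that supplies the medial cortex of both hemispheres. A few spheres entering from one side are therefore carried to the other, landing just where you see them, in frontal cortex near the midline. Passage through the lungs and back into the arterial circulation would scatter them much more widely.

Five to ten against several hundred is a small spillover, and its consistency between animals and operators fits normal anatomy. It does not affect your comparison, since both the tissue around the spheres and the reference regions come from the injected hemisphere. Just check the adjacent sections when choosing a sphere-free region, as a sphere could lie immediately outside the plane, then mention the contralateral counts in your methods and carry on.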